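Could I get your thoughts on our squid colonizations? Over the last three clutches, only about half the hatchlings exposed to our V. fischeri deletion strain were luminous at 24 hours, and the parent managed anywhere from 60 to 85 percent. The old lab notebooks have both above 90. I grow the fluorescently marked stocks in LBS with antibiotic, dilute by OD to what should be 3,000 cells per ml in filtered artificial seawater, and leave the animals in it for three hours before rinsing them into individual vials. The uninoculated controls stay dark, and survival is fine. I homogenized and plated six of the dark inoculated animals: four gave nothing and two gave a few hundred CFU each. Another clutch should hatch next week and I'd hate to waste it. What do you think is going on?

My best bet is that the animals are getting too few viable bacteria. The parent has slipped too, and four of six dark animals were uncolonized, which points to a shared problem with initiation. The two with a few hundred CFU could simply have started late.

OD can overstate live cells, especially in old or antibiotic-stressed cultures. Keep selection overnight, then subculture into antibiotic-free SWT, grow to an OD of about 0.3 to 0.5, and dilute just before use. Plate 50 microliters of the inoculation water at the start and end of exposure, expecting about 150 colonies.

Try that without squid this week. Low starting counts implicate the culture or OD conversion, while falling counts suggest my second suspect, the seawater. In that case, mix a fresh batch at about 34 ppt and pH 8.0 to 8.3, and use detergent-free bowls. Less likely, the marked stocks have changed, so compare them with the originals in soft agar and replace poor swimmers.

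Next week, expose about 20 fresh hatchlings per group to each strain at 3,000 and 10,000 CFU per ml, reading luminescence at 24 and 48 hours. If the clutch is small, use only the higher dose, with overnight exposure as your fallback. Should the mutant still lag at matched plated doses, it may have a real initiation defect that heavier inocula masked.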